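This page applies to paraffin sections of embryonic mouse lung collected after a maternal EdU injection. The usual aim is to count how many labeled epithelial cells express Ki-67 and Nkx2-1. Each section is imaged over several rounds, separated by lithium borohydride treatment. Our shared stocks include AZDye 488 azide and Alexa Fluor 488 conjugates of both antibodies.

1. Image each green antibody in its own round before clicking. Clicked AZDye 488 survives repeated borohydride and would masquerade as either marker in EdU-labeled nuclei.
2. Bleach after each (1 mg/mL, 15 minutes) and confirm the signal has disappeared, so that it cannot enter the next image.
3. Click afterward, because previous bleaching does not hinder the reaction.
4. Assign all later markers other channels, because green is now taken.
5. Bleach and reimage a spare clicked section whenever reagents change, since persistence is documented only qualitatively, in mouse paraffin tissue.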